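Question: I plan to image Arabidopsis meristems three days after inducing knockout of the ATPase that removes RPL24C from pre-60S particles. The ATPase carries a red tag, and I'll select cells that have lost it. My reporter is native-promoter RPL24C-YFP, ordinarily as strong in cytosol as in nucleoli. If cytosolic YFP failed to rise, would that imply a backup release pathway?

Best answer: Most people would ask whether those cells escaped knockout, but losing the red tag covers that.

Notice instead that you want one fraction and are measuring all of them. The unwanted fractions can swamp a difference or add their own. A DNA repeat enriched on a sex chromosome, for example, can seem equally abundant in both sexes because copies elsewhere dominate the count.

Free RPL24C corresponds to those other copies, so you could overlook retention and invent a pathway. Indeed, blocked release lowers cytosolic RPL24C-YFP in these roots, an unexplained departure from yeast and human cells.

Switch to YFP-NOG1-1, which is normally nucleolar and is thought to leave particles only after RPL24C. Score its background-subtracted cytosolic gain against identically imaged controls, then check cytosolic 60S fractions for retained RPL24C by mass spectrometry.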